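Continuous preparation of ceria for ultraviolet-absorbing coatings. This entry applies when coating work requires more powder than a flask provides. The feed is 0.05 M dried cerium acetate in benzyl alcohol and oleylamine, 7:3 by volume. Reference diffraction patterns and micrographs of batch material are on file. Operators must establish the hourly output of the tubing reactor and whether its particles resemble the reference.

1. Join feed at 2 mL/min and water at 1.5 mL/min in an unheated T-fitting, because feed pumped alone blocks hot tubing.
2. Use 1 mm bore fluoropolymer tubing, with 3 m each at 120 °C, at 180 °C and for cooling. This preserves the batch temperature sequence.
3. Let the water boil, and fit no back-pressure regulator. This step matters most. Steam is thought to propel the organic droplets while they react, so suppressing it could bring blockages back. That explanation is inferred, and pressurized operation is untested.
4. Clamp the outlet in a vented receiver behind a fume hood shield, since it may spit.
5. Wash the yellow solid from the lower phase with ethanol and cyclohexane to remove the reaction medium.
6. Weigh dried, timed fractions to detect drift. Expect about a gram hourly, of which roughly a fifth is water, ligand and carbonate, measurable by thermogravimetry.
7. Check diffraction and microscopy before formulating coatings, because the crystals should keep their batch shape but be about twice as wide.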